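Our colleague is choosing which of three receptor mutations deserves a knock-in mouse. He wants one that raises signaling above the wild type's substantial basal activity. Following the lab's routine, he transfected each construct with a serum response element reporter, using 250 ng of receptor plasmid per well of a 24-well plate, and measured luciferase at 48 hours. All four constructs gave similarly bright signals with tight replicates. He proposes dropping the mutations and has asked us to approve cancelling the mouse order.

The decision should wait for one more experiment. A large dose and a long incubation can push every active receptor to the same maximum response. Wild type then catches up with a mutant that might be three times as active. Tight replicates offer no reassurance, because a plateau is very reproducible. He needs to compare the constructs while their responses are still rising.

1. Above all, he should harvest early. He can start with 100 ng each of receptor and reporter plasmid per well and lyse about 9 hours after adding the transfection mix, with neutral-plasmid controls alongside. The steps between membrane and nucleus are not reason enough to wait longer.
2. If material permits, he should also run a 24-hour dose series, doubling from about 6 ng until the signal levels off. Reporter stays constant, and neutral plasmid keeps total DNA equal. Simply halving his original dose could leave everything saturated.
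3. For each time and dose, he should calculate induction as receptor signal divided by the matching control signal, then divide mutant induction by wild-type induction. Conditions must not be pooled.
4. He should use conditions where both receptors clearly exceed the control and respond to additional time or plasmid. Signals near baseline call for a somewhat later harvest. Flat, merged curves call for an earlier one or less DNA.
5. He should immunoblot at that same time and dose to check that the receptors are equally abundant.

A mutant that leads early and at low doses, then merges with wild type at high doses, is a good candidate for the mouse. If none leads in the responsive range, he has much better grounds for cancelling. Support for the 9-hour figure is narrow, so he should verify the window for his cells and reporter and quote each ratio with its time and dose.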